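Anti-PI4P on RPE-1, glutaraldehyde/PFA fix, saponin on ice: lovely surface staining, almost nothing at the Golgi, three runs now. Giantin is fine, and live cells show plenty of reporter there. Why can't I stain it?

Your protocol is the likely cause. With this antibody, glutaraldehyde with cold saponin shows plasma membrane PI4P well but reveals the Golgi pool poorly. Giantin, being a protein, doesn't tell you whether the lipid is accessible.

Stain parallel coverslips entirely at room temperature. Fix in 2% PFA alone for 15 minutes, quench in 50 mM ammonium chloride, and permeabilise with 20 µM digitonin for 5 minutes in PIPES-buffered saline. Block and stain without detergent, then postfix in 2% PFA for 5 minutes. Expect weaker surface staining, so keep your current method for that pool.

If the Golgi stays faint, try 10 to 40 µM digitonin, using untransfected cells because the reporter can mask PI4P. Loss of signal after PIK93 (1 µM, 30 minutes) supports specificity. Failing that, quantify your live reporter.

If you need both pools in one cell, try purified, dye-labelled SNAP-P4C (500 nM), which labels them together in 0.5% saponin on ice after warm PFA/glutaraldehyde fixation.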